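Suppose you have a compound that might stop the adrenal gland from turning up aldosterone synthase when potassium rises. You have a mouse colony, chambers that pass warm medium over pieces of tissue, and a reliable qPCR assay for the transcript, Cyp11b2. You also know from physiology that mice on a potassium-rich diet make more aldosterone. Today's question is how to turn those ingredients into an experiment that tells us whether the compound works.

Many of you would pick males to get away from the estrous cycle. Here, that choice can cost you the whole experiment. Take female fragments from 3 to 5 millimolar potassium for ninety minutes, and the message roughly doubles. Do it with male fragments, and you should expect no detectable change. Yes, both sexes respond as living animals. Perhaps males need a signal that we lose at dissection, but we don't know.

So begin with females, eight-week-old C57BL/6, about six per treatment. Overnight, give them food containing less than 0.02 percent potassium. We presume this lowers the baseline, though whether you need it is untested.

Next morning, trim off the fat and cut each adrenal into four. One whole gland's pieces will be stimulated, while its partner stays at 3 millimolar throughout. Run carbogen-gassed medium at 37 degrees and 0.15 milliliters a minute. Allow thirty minutes to settle at 3 millimolar, sixty with compound or vehicle, and then ninety at 5 millimolar with treatment continuing. Give another group 10 nanomolar tacrolimus, which should wipe out the rise.

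Now for the arithmetic. Normalize each Ct to your reference gene, then subtract the control gland from the stimulated gland. That is the mouse's ΔΔCt, and its fold change is 2^(−ΔΔCt). Compare ΔΔCt between compound and vehicle.

Before spending any compound, though, pilot the vehicle and look for about one cycle of induction. With the pilot's standard deviation s, you need roughly 16s²/d² mice per group to detect d cycles with 80 percent power. If nothing moves, check sex and food before reaching for more potassium or time.

The evidence on males is slim, and another strain or stimulus might work. You can find out by running females beside them as positive controls. Just don't pool the two, or you could lose half your apparent effect.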